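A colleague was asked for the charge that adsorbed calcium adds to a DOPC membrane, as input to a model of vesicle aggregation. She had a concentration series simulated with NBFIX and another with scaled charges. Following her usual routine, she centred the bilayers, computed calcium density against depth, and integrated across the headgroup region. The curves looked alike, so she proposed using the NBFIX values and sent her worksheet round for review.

The charge estimate should be redone before it enters the aggregation model. Her integral includes fully hydrated ions that merely share a depth with the headgroups. Because NBFIX discourages direct coordination, it can resemble charge scaling in this integral while attaching far less calcium to the lipids.

She should instead tally the distinct ions within 0.325 nm of any phosphate or ester carbonyl oxygen, after confirming that distance from each model's radial distribution function. The frame average divided by the total lipid number gives bound calcium per lipid, and each ion represents a physical charge of +2e. Each value belongs on a plot against that run's bulk concentration, calculated as 55.5 M × ions/waters in the most distant solvent.

An experimental isotherm on the same axes should guide her choice. For phosphatidylcholine, she can expect charge scaling to fall a little low and NBFIX much lower. Her profiles remain useful for the diffuse layer and total accumulation, which the aggregation model may also need, because contact counts omit water-separated ions.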